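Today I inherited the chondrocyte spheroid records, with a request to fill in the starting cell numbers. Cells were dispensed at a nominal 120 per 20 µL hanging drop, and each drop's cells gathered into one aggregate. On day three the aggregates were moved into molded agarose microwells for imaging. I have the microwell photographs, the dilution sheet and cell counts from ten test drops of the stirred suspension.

What could separate the number dispensed from the number that aggregated? When loose cells settle in molded agarose, the walls can. Demolding may roughen them, even with a polished or coated mold, and a sizable share of the cells can sit there for days. In that arrangement I would regard the seeded count as a ceiling until I had inspected the walls.

These cells, though, aggregated in hanging drops. They first met agarose on day three, already joined together, so the state of the gel had no bearing on how many came together. The usual calculation holds.

I'll confirm that the dilution sheet gives 6,000 cells/mL, which corresponds to 120 cells in 20 µL. Next I'll take the mean and standard deviation of the ten test drops and enter that mean as the estimated starting number. Beside it I'll record the nominal 120, the number of drops counted and the transfer day, making clear that the count refers to day zero. I don't need any further imaging for this.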